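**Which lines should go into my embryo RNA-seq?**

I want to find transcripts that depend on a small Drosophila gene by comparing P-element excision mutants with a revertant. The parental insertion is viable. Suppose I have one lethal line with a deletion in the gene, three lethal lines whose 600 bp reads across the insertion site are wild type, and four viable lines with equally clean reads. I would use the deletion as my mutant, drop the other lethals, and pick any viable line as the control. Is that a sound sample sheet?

**Best answer**

Keep those three lethals until you have crossed them to a deficiency spanning the gene. A lethal excision with no transposon remnant can still be an allele, and your reads say nothing about the DNA beyond them. You could be dropping the extra alleles that would show which expression changes are reproducible.

Such lines can carry tiny indels 1–2 kb from the site. The evidence is thin, coming from one insertion at *acal*, so don't assume the same distance or frequency for yours. Whether those indels cause the lethality is also unsettled.

1. Cross each lethal and the parental insertion stock to the deficiency. If both complement, outcross and look elsewhere, blaming an unrelated mutation once the lethality recombines away. If only the excision fails, continue with it.
2. Test it against independent alleles and mutations in neighboring genes, since the deficiency may remove several genes.
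3. Put it over a GFP balancer and extract DNA from nonfluorescent embryos.
4. Sequence the entire transcribed region and its flanks, about 5 kb for a small gene. Include normal-sized amplicons, because a routine gel misses changes of a few bases.
5. Compare with the parent, background strain, reference and other alleles. The reference alone cannot separate new changes from old polymorphisms.
6. Confirm any unique change by independent PCR and call it a candidate. If there is none, try a wider window first.
7. Test transgenic rescue, which ties the phenotype to the construct's region without identifying the causal bases. Normal transcript levels would not clear the gene.

Your control deserves a check too. Nobody has established whether normal revertants carry distant changes, and sequencing one is cheap beside RNA-seq.

Build the sample sheet from the deletion, every additional line that proves allelic, and a revertant whose gene and flanks match the parent.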